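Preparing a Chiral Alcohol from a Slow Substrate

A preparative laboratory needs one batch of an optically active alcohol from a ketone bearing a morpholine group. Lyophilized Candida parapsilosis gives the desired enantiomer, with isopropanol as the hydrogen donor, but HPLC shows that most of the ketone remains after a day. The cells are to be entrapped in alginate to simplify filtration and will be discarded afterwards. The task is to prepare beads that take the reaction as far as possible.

Begin with zinc as the gelling ion. Calcium is customary, but the ion affects catalysis, and fresh zinc beads can carry a sluggish reduction substantially further, sometimes by tens of percentage points. Neither a long cure nor an amine in the substrate rules zinc out. Its weakness is faster loss of activity on repeated reuse, which costs nothing in a single batch.

Make calcium beads alongside for comparison.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. Add 4 g lyophilized cells in 20 mL water and stir for one hour.
3. Drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, forming 1.5–2 mm beads.
4. Cure for 12 hours, then wash three times with 50 mM Tris, pH 7.5.
5. Shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, at 30 °C with 10 mM ketone and 4% v/v isopropanol. Run free cells at the same biomass and ketone concentration, so that loading differences are not mistaken for an effect of entrapment.
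6. Measure conversion at 2, 4, 8 and 24 hours, and confirm enantiomeric excess before scaling up the better preparation.

Use the actual substrate for this comparison. An easy model ketone tends to reach the same plateau in either gel and so conceals the difference.

Rejecting zinc as toxic assumes that the cells must stay alive. This yeast's carbonyl reductase can itself regenerate NADH from isopropanol, so viability may matter little. It is also a zinc enzyme, which may explain the benefit, although the cause is untested and gel permeability could contribute.

The evidence is limited to one strain with little replication, and the recipe is not optimized. Do not assume the same preference for zinc-independent reductases or glucose-driven regeneration.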